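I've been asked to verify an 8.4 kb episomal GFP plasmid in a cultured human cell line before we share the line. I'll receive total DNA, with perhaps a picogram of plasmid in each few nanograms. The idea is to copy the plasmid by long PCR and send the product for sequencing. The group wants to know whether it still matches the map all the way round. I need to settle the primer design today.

I'll use an inward-facing pair spanning about 130 bp of unique sequence, with PrimeSTAR GXL. On 8–11 kb circles this produces the small amplicon plus a product that goes all the way round and repeats the span. Sub-picogram amounts work amid cellular DNA, and the consensus is accurate. Outward primers alone would hide their own sites and miss any gap, so I couldn't claim to have read everything.

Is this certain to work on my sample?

No. My plasmid is in the size range where it works, but I still need to run inward and outward pairs side by side on a dilution series. It also isn't established that variants mismatching a primer are recovered, so I'll confirm those two sites independently.

If both pairs fail, I'll check the template and try longer extension. If only the outward pair succeeds, I'll use it, with a short PCR covering its sites and gap. If the inward lane has a band near 8.5 kb, I'll purify it from 0.7% agarose, sequence it and assemble the circle.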